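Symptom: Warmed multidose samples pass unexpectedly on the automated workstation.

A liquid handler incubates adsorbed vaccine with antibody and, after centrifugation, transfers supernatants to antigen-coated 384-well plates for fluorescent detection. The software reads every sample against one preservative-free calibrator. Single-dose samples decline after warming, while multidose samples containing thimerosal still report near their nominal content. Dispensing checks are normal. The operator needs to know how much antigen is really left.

**Likely cause**

The robot transfers dissolved thimerosal along with the unbound antibody. On the plate, it can reduce maximum signal and alter slope, apparently through an effect on the antibody or coating. The software interprets dim wells as abundant antigen, which could mask a loss. Normalizing to starting values is no guarantee, because curves of different shape need not differ by a constant factor.

**Confirm the cause**

Run unheated material with and without each additive, leaving all curve parameters free. Look for differences in plateaus and steepness. Also titrate antigen-free placebo, since a falling signal there cannot come from antigen competition.

**Remedy**

The essential change is to assign each formulation its own calibrator.

1. Use unstressed material held at 4 °C with the same antigen, adjuvant, buffer and preservative as the samples. Place it in the same run.
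2. Set coating and antibody concentrations with a checkerboard. Program matching dilution series, in steps of around 1.5- to 2.2-fold, across the full curve.
3. Mix suspensions 1:1 with casein blocker containing 0.05% Tween-20 and wait an hour. Dilute, dispense antibody and rotate at 4 °C overnight.
4. Pellet at 1,600 × g for three minutes, transfer the supernatants and develop as usual.
5. Model each calibrator as fluorescence = bottom + (top − bottom)/(1 + (x/EC50)^slope), using nominal antigen concentration for x.
6. Turn off plate-wide parameter sharing. Lock top, bottom and slope to the calibrator's values within each formulation.
7. Export 100 × calibrator EC50/sample EC50 as percent remaining.

**Before returning to service**

Experience with this correction comes from absorbance assays of briefly heated aluminum phosphate formulations, so qualify it on your workstation. Each formulation needs a good constrained fit, 80–120% recovery of known dilutions and a relative standard deviation no higher than 20%. Restore a single calibrator only for formulations whose unheated curves overlap.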